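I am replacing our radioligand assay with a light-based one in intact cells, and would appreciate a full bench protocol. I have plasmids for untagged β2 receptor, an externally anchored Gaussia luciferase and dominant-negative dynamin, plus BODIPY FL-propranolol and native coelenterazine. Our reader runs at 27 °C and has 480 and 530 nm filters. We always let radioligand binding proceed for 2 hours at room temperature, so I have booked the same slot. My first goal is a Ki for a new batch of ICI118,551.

Keep the 2 hours, but carry out the binding on ice. Your new readout, bystander BRET, grows with the number of surface receptors, and dominant-negative dynamin does not stop new ones from appearing. At room temperature, low concentrations of ICI118,551 consistently drive the signal upward, spoiling a sigmoid fit. Movement of receptors to the surface may be responsible, but that is untested. On ice, competition looks normal.

1. Transfect the receptor, luciferase and dynamin plasmids at about 20:1:5. Weak receptor expression may leave you with nothing to detect.
2. Combine cells, 300 nM tracer and the competitor dilutions in HEPES-buffered saline. Reserve wells for tracer only, no tracer, and tracer with saturating competitor.
3. Leave the plate on ice for 2 hours. Alongside it, run a tracer titration with and without saturating competitor to obtain a cold Kd.
4. Without washing, add coelenterazine to 5 µM. Your 27 °C reader is suitable if you read straight away.
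5. Divide the 530 nm emission by the 480 nm emission, subtract the no-tracer value, and convert to a percentage of tracer only. The entire window is only about 0.01–0.03 BRET units, so use replicates.
6. Check whether the weakest competitor doses repeatedly exceed 100%. If they do, keep those points and do not pin the top of the curve to cover them.
7. Provided the decline is monotonic, fit a one-site model. An IC50 around 10 nM is reasonable. Convert it with Ki = IC50/(1 + 300 nM/Kd).
8. Repeat with a longer incubation to make sure the IC50 holds. Cold slows binding and may change affinity, so give the temperature with your Ki.

The rise and its remedy are established only for this pair, and several other receptors, including AT1 and α1A, behave normally at room temperature. Whenever you change receptor or competitor, run one plate at each temperature. Choose ice if it removes a rise. If the rise survives chilling, look for optical interference in cells without transfected receptor.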